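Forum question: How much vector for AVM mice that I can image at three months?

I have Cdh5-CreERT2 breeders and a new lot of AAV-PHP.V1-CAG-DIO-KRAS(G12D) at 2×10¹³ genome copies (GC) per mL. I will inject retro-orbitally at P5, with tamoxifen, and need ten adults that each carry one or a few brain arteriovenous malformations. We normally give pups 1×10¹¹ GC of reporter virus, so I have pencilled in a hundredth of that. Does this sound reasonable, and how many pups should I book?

Best answer: Your 1×10⁹ GC is about thirty times too much. Start near 3×10⁷ GC per pup.

A reporter dose is meant to reach as many cells as possible, whereas you need only a couple of initiating events in an entire brain. At 1×10⁹ GC, expect nearly 60 lesions and early losses. At 3×10⁷ GC, expect roughly two lesions and mice that grow up.

1. Work backwards from the count you want, using mean lesions ≈ dose/(1.6×10⁷ GC). This rule rests on little evidence, so treat it as a first estimate.

2. Pilot your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, because titres differ between facilities. Record counts, spacing and survival to three months.

3. Dilute in PBS with 0.001% Pluronic F-68. Take your stock 1:100, then 1:10, then mix 15 parts with 85 parts diluent. This gives 3×10⁹ GC/mL, or 3×10⁷ GC in 10 µL.

4. Inject 10 µL retro-orbitally under anaesthesia at P5, and give 100 µg tamoxifen in corn oil subcutaneously in the same session. Cre-positive controls get empty vector and tamoxifen.

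5. Book N = required brains/(survival fraction × fraction with lesions). With Poisson counts averaging 1.9, about 85% have a lesion. Assuming 80% survival, you need 10/(0.80 × 0.85), or 15 Cre-positive pups, plus a margin and controls. Update both fractions after the pilot.

6. Search every brain completely, since lesions can appear anywhere and may span only 300–500 µm. In a subset, confirm feeding arteries and draining veins by latex infusion and clearing. Check the spinal cord and spleen for bleeding too.

If you see dozens of lesions or deaths around weaning, cut the dose at least tenfold. Recalibrate if you change the injection age, capsid, promoter or mouse background, and remember that viral KRAS overexpression may not capture all of the human disease.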